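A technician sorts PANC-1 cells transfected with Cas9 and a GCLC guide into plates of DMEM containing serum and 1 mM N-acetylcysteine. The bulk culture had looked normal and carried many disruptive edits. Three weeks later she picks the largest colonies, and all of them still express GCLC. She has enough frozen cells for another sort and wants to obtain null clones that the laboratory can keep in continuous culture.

**Question 1. Why were no knockouts recovered, and would vitamin E or glutathione ethyl ester solve the problem?**

The knockouts probably died once separated from the wild-type cells that had partly sustained them. N-acetylcysteine supplies a precursor that they cannot turn into glutathione. Vitamin E is unlikely to help, because GCLC-null pancreatic cancer cells die predominantly by apoptosis, with GPX4 apparently still working. The ester cannot be assumed to raise their glutathione, even at millimolar doses.

**Question 2. How should she run the second sort?**

She should first dissolve 92 mg of reduced glutathione freshly in water for every 100 mL of medium, and add it with 182 µL of 55 mM β-mercaptoethanol. The final concentrations, 3 mM and 100 µM, are workable but not known optima. Using both matters most, because glutathione alone looks adequate at day four and then produces virtually no colonies.

She should next sort into this medium and use it for all later culture. Adding it at thawing and renewing it every two to three days are reasonable, untested precautions. Finally, she should pick small, late colonies too, and confirm them by sequencing and immunoblotting. Persistently low intracellular glutathione is expected and does not mean that the medium has failed.

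**Question 3. How can she tell whether this applies to her line?**

She must test it, because the support comes from only two lines and other groups' findings vary. She should wash out the supplements and give cells nothing, both thiols, 10 µM vitamin E or 20 µM Q-VD-OPh. She should then measure viability and BODIPY C11 oxidation across 96 hours, including a ferroptosis-positive control.

Most untreated cells should die, with full protection from the thiols, partial protection from Q-VD-OPh and none from vitamin E. If peroxides climb and vitamin E saves the cells, she should add ferroptosis protection. Any simpler medium must match the thiol pair in colony counts at days 10 and 17, starting from 1,000–3,000 cells per 60 mm dish.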